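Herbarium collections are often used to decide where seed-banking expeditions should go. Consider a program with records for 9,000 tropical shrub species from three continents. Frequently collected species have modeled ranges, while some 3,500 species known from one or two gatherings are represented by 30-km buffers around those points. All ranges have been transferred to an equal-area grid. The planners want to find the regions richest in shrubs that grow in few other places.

Weight every species by 1/(A + c), where A is its range area, and begin with c = 60,000 km². Sum by cell and take the highest-scoring tenth of the land as provisional centers.

The constant must greatly exceed the buffer area of 2,827 km². A shrub gathered once usually grows well beyond its buffer, so ordinary 1/A makes past expedition stops look like centers of endemism. A floor near the buffer size leaves much of that exaggeration intact.

Because the starting value rests on visual judgment alone, redraw the map with 0, 5,000, 15,000, 30,000 and 120,000 km² as well. Adopt the smallest constant that largely clears the isolated specks while preserving small, well-documented floristic centers, and report the regions sensitive to it. Poorly dispersing plants may need a lower value, since ranges far below c receive nearly equal weights.

Finally, compare the centers with a smoothed map of specimen density. Damping reduces collecting bias without removing it, so centers that coincide with intense collecting deserve scrutiny before an expedition is funded.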